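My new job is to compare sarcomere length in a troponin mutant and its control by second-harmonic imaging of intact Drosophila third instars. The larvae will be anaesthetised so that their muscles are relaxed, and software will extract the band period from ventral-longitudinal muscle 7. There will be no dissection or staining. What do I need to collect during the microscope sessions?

I need whole-fibre lengths too. Whatever the optics, sarcomeres are longer in larger larvae, and that very probably applies among third instars, so staging may not protect me. Since findings vary from lab to lab, I'll image about 20 controls, small through large and mounted alike, and fit band period against fibre length. That slope times the genotypes' difference in mean fibre length estimates what size could contribute. If I'm confident it's tiny beside my effect, I'll compare directly. Otherwise I'll compare within a shared range of fibre lengths before crediting the mutation.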